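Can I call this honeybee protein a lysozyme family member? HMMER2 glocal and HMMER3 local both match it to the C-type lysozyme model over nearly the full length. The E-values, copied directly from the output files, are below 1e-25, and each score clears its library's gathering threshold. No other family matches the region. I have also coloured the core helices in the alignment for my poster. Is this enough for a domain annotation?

Those E-values arise when each program scores its whole alignment, loops included, against a background model. Extra calibration becomes necessary if you recompute them from fold-critical residues only. Reported false hits then tend to look stronger in HMMER3 local than in HMMER2 glocal, and HMMER3 needs a much tighter cutoff of its own.

You copied the native values, and colouring helices changes no score. The usual gathering thresholds therefore apply. Annotate the domain, and give its coordinates, scores, program versions and library releases.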